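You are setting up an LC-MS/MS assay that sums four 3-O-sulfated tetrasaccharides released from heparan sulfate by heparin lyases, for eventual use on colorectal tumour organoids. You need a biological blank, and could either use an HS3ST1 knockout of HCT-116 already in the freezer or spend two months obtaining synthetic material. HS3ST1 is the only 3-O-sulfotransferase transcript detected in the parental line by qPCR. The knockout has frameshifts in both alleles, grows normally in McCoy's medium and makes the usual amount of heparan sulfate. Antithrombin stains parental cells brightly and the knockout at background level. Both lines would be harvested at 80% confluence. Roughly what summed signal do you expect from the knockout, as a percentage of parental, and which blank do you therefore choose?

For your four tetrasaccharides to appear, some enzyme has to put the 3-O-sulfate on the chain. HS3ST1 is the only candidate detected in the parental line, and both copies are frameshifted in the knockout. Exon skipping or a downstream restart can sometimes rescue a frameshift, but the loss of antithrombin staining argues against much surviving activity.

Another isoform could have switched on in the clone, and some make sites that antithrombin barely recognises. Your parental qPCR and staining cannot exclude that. Nor would anything need to switch on. An enzyme whose transcript sits below the qPCR limit might have been making such sites all along, and normal growth would look the same either way. What matters is how much of your four-peak sum depends on HS3ST1.

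Take the peaks separately. One derived from the antithrombin site should collapse, as the staining did. For structures that antithrombin ignores, you have no measurement of the product in either line. They could be minor, or they could make up most of the total.

The stated facts cannot decide between those outcomes. What limited experimental evidence from such cells shows is that the loss can be confined to the antithrombin-type structure, leaving something like three-quarters of the sum. Where that remainder comes from is unsettled, so an undetected isoform is only a possibility.

I would therefore plan on the knockout retaining most of the parental signal, and order the synthetic material as the blank. In the meantime, run the two lines at equal heparan sulfate input to measure the residual in your own clone. The percentage is a rough expectation, but I am confident that staining and qPCR cannot qualify this line as a blank.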